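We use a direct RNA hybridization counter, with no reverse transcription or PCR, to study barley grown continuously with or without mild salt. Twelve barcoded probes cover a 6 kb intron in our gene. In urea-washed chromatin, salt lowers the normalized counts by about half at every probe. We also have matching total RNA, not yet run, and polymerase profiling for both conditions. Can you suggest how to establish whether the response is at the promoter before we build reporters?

Run the total RNA on the same panel first. Probes count excised introns just as amplicons do. If these remain on chromatin and decay slowly from the 5' end, they offset the nascent gradient, so faster splicing can resemble reduced initiation.

Calibrate the probes with equimolar targets and examine the untreated total profile. A decline means lariat degradation outpaces elongation, so a salt/control ratio rising toward the 3' end suggests slower splicing. With a rising baseline, it suggests faster splicing. Initiation alone leaves both fractions' ratios flat.

Next, jointly fit both ratio profiles using S(x) = F × [(L − x)/v + 1/ks + f × x/kd], for position x, intron length L, initiation F, elongation speed v, processing rate ks and degradation speed kd. Set f to 1 for total RNA, and fit one chromatin value across conditions. Estimate the speed change from termination-window/gene-body polymerase reads, assuming constant termination dwell time.

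Evidence for retention is thin, so check whether f = 0 suffices. Vary the baseline rates, test slower lariat degradation as an alternative, and trust direction more than magnitude.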